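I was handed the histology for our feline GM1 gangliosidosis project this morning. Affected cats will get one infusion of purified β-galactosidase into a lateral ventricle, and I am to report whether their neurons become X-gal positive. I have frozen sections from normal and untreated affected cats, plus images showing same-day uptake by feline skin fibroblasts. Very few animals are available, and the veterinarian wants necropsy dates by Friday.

Above all, I need to keep the first necropsy at least 48 hours after dosing. The fibroblast images make the next morning tempting, as does the quick turnover of spinal fluid, but neither tells me when neurons accumulate enzyme. In mice, the stain sits mainly around vessels for a day and takes about two to show in hippocampal neurons. I could lose a scarce cat to a meaningless negative.

Can I trust that interval in cats? Only as a starting point. It is thinly supported even in mice, and slow movement through tissue is an unproven explanation. I will ask for a pilot spanning several days, beginning at 48 hours with further collections at 72 to 96, and schedule the remaining animals from that. Nobody is asking about the route or onset, so I will spend no cats on day one.

What does waiting cost me? The fraction of internalized activity surviving time t is 2^(−t/H), with H the intracellular half-life. Borrowing about nine days from fibroblasts gives 86% at two days and 73% at four. Cat neurons may differ, but I would much rather lose a quarter of the signal than look before there is any.

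At the microscope I will keep one score for neuronal layers, including CA3, and another for vessels. The normal sections will show me the neuronal pattern, and the untreated affected ones will define background. If I find blue vessels beside blank neurons, I will request a longer interval before anyone raises the dose or declares failure.

I should also freeze tissue for a Western blot, with the infused material in the next lane. Lysosomes trim about 20 kDa from the precursor, so mostly shortened enzyme would support lysosomal arrival. A homogenate mixes all cell types, so my claim about neurons must still come from the slides.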